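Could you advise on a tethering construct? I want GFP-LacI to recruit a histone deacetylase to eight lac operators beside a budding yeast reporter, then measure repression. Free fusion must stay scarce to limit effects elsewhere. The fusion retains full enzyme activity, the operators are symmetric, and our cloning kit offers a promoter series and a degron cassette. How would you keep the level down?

Most people would ask whether fusion cripples the enzyme, but you say that it stays fully active.

I'd think about whether your way of limiting the free protein also acts on the working protein. A tight binder ordinarily holds its site for a long time. If it can be degraded there, its stay is cut short, and a small free pool is slow to replace it.

The degron cassette would probably do this to your tether. With plain GFP-LacI at about 100 nM free, a degron costs roughly 15-fold in spot brightness, possibly in part through direct interference. Your fusion's penalty is unknown, but poorly filled operators could persuade you that the deacetylase cannot repress.

Two constructs with equally scarce free protein can recruit very different amounts, so leave the fusion stable and drive it from a weak promoter. Keep both partners away from LacI's N-terminal DNA-binding domain. Try several promoters from your series, measure operator binding by ChIP, and take the weakest that brings enrichment near its plateau. Score repression in that strain, alongside one lacking the operators.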